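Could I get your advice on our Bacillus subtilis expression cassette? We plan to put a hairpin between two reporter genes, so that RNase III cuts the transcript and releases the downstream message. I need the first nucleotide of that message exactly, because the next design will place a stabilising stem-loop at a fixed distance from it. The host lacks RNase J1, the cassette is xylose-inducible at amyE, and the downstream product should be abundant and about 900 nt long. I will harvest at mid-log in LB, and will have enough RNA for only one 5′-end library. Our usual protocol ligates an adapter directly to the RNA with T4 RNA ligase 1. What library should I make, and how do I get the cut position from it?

RNase III leaves a 5′ monophosphate on the downstream fragment, which is exactly what T4 RNA ligase 1 needs. The uncut primary transcript begins with a triphosphate and should ligate poorly. Direct ligation therefore favours the wanted end, and pyrophosphatase or kinase treatment would only admit more competing ends.

The next issue is whether the end present at harvest is still the one the enzyme made. In ordinary B. subtilis, RNase J1 could trim it, but this host lacks J1, and J2 is a much weaker exonuclease. Some primary transcripts will lose their pyrophosphate and become ligatable, but those map to the promoter. RNase Y products should likewise be distinguishable by position, unless they happen to fall within the stem.

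Ends can also differ in how readily they ligate, so read counts need not mirror abundance. RNase III normally cuts both arms, leaving the downstream 5′ end recessed beside a two-nucleotide 3′ overhang. If the upstream fragment stays paired, the true end could be captured less efficiently than a frayed degradation product. That is the risk worth addressing, although an abundant product works in your favour.

Extra bases added by reverse transcriptase do not matter, because the adapter junction lies inside the cDNA. The 900 nt length is also harmless if priming occurs near the cut. With only one library, an untreated versus treated comparison is unavailable, but it is unnecessary for locating this end.

I would make your usual direct-ligation library from xylose-induced cells, with no end pretreatment, heating the RNA briefly and chilling it just before ligation. Reverse transcribe from about 150 nt downstream of the hairpin, amplify with adapter and reporter primers, and sequence across the junction. Trim the adapter exactly and count the first remaining base against the cassette. The dominant position is the first nucleotide of the message, and the cut lies immediately before it. As the one check, confirm that this peak sits in the downstream arm of the stem. I am confident in the method, and fairly confident that one position will dominate.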